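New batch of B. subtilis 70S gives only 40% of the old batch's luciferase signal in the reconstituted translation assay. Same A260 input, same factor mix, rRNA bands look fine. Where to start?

Start by running old and new batches side by side on 10 to 40% sucrose gradients, at the magnesium concentration of your assay. My best bet is that less of the new A260 is active 70S, which an rRNA gel won't reveal. Two or three A260 units each is plenty.

Extra 30S and 50S would suggest loose couples or magnesium loss during the prep. Try 15 minutes at 37 to 40 °C in 20 mM magnesium, then purify the 70S peak if needed. A 100S peak points to a late harvest and hibernation factor, which can also sit on monomers, and is best fixed by regrowing to OD600 0.5 to 0.8. Lots of absorbance at the top means you're simply adding fewer ribosomes than you think, so repellet and requantify.

While those spin, assay old alone, new alone, and the full dose of old plus either new ribosomes or their storage buffer. If the buffer inhibits, suspect magnesium, salt or sucrose carryover, especially if the new stock is more dilute and you add more volume. Exchange it into the old buffer and titrate magnesium in 1 to 2 mM steps. If only the ribosomes inhibit, suspect a copurifying nuclease or inhibitor. Incubate your mRNA with each batch and run a gel, since mRNA can be destroyed while folded rRNA survives. Another sucrose cushion usually helps.

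If the gradients match and nothing inhibits, compare the salt washes and run a protein gel. A harsher wash can strip ribosomal proteins or traces of helpful factors that the old batch supplied, so return to the earlier conditions.

Take a time course rather than one endpoint, because a lower slope suggests fewer active ribosomes, while an early plateau suggests mRNA decay or energy depletion. If adding more of the new batch restores the signal, it's usable for routine work, provided each comparison stays within one batch.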